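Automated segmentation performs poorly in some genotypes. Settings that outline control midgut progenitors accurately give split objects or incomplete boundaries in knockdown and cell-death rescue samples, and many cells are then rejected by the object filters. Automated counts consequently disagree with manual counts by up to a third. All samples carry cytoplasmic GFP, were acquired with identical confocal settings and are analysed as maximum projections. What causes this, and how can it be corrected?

The likeliest cause is a real change in cell size or shape. Settings tuned to compact control cells split lobed cells and miss dim protrusions, and size or circularity filters then reject the pieces. If your rescue uses DIAP1, that alone can enlarge intestinal stem cells. Weaker GFP expression or cells overlapping in projection can also contribute.

Inspect about twenty failures in the original stacks. For large or irregular cells, reduce declumping and relax the filters. For dim cells, use adaptive or hysteresis thresholding. For overlaps, segment in 3D.

The most robust correction is to count GFP-positive nuclei using a nuclear stain, then use them as seeds for cell outlines. Validate one pipeline against blinded manual counts in every genotype, falling back on Cellpose or ilastik trained across genotypes.

Also measure area and solidity, because the rejected cells may be your phenotype, and restoring survival may not restore shape. Judge any DIAP1 rescue against DIAP1 alone, and compare shape at similar areas, since larger stem cells tend to be more lobed.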